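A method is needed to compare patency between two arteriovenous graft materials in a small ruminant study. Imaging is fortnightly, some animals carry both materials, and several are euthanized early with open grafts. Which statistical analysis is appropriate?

Use a discrete-time survival model with a complementary log-log link and standard errors clustered by animal. This gives a hazard ratio while allowing for failure between scans and correlation between grafts in one animal.

1. Define loss of primary patency in advance, and record each graft's last open and first failed scan.

2. Create one row per graft per fortnight at risk, including every implanted graft. Fit material and time, using generalized estimating equations with a small-sample correction. Keep the time term simple if failures are few.

3. Censor grafts that are open at euthanasia. If euthanasia may have been graft related, also analyze it as a competing event and as a composite failure, since censoring could flatter either material. In goats, bilateral carotid to jugular grafts can narrow both outflow veins and cause brain edema even with open grafts. This may not hold everywhere, so check the veins and brain before classifying those deaths.

4. Report the hazard ratio with its 95% confidence interval, Turnbull patency curves and the reason for every early death.

5. Repeat the comparison in animals carrying both materials, because a second shunt can alter flow.

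A Cox model clustered by animal is a reasonable alternative when daily thrill checks date failures closely. With fewer than about ten failures, emphasize individual graft timelines and use a permutation test that follows the original allocation. Serial stenosis or flow measurements in a mixed model will often be more informative then. Avoid comparing final percentages with Fisher's test, which ignores pairing and unequal follow-up.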